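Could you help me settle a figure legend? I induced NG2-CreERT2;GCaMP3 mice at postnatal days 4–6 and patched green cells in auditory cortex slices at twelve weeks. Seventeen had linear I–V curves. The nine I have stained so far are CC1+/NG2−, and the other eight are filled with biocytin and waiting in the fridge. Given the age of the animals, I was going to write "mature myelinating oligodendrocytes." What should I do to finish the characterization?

GCaMP3 fluorescence in this line weakens as oligodendrocytes mature, so the cells you can see tend to be those that have yet to myelinate. Yours are probably differentiating, even at twelve weeks. Such cells are already linear and CC1+/NG2−.

I would use the eight remaining fills for myelin basic protein (MBP) staining, adding CC1 and NG2 where channels allow. Give them 1% Triton and four nights in primary antibody, and trust a negative only beside stained myelin at equal depth. Follow each branch through confocal planes about 0.3 µm apart, because projections create false overlap. Ramified, MBP-negative branches indicate a premyelinating cell, whereas continuity with MBP+ sheaths establishes a myelinating one.

Meanwhile, write "differentiating (putatively premyelinating) oligodendrocytes, selected by live GCaMP3 fluorescence."

Evidence for the fading is only qualitative, so also stain spare fixed sections with anti-GFP and see whether amplification uncovers myelinating cells. If you need recordings from that stage, switch to a reporter you have confirmed stays bright in it.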